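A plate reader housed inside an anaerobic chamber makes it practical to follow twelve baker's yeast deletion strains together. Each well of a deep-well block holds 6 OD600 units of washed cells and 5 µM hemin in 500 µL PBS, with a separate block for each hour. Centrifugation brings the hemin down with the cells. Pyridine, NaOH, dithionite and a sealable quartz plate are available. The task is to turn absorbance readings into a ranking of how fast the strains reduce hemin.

Begin with what a well contains. Let F be the ferrous heme recovered from the incubation, X the extra made during handling, and T the total recovered, all as concentrations in the well. With extinction coefficient ε and path length l, the corrected peak at 557 nm is εl(F + X). Dithionite reduces everything, giving εlT.

The ratio is therefore (F + X)/T. Path length cancels, which suits a plate, but X remains.

What determines X? Cells exposed to the customary 40% pyridine reagent give a growing ferrous signal, probably because their membranes fail and reductants escape. Strains need not leak equally, so subtracting a wild-type well cannot rescue the ranking, and no general correction exists. At 10–20% pyridine the signal is fairly steady, even in alkali. It follows that **the cells should meet only dilute pyridine, and only briefly**.

1. Prepare fresh, oxygen-free reagents. Leave out ferricyanide, which would erase F.
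2. Spin the block and discard the liquid.
3. Suspend each pellet in 600 µL of 10% pyridine in 0.2 M NaOH. Start only as many wells as you can finish in 1–2 minutes.
4. Pellet at once. If the plate rotor is slow, use tubes at full microcentrifuge speed.
5. Move 500 µL of cleared extract into 125 µL PBS plus 375 µL of 40% pyridine in 0.2 M NaOH, making 20%.
6. Load equal volumes, seal the plate, and collect four 500–600 nm spectra within 15 minutes.
7. Add 0.5 M dithionite in 0.5 M NaOH at 1 µL per 90 µL, and reread.
8. Subtract blanks and baselines, calculate 100 × A557 before / A557 after, and rank strains by its slope against incubation time.

Upward drift between scans suggests leakage, and downward drift suggests oxygen. Cell-free wells should lack a ferrous peak, and rates should scale with cell number. Support for the pyridine choice is slender, so check 10%, 20% and 40% on any fragile mutant. Even flat readings cannot exclude a quick burst of X during extraction.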